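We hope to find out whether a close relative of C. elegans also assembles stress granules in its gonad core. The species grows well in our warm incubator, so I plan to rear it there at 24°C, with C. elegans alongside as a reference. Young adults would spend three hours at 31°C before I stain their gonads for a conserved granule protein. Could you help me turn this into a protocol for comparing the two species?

The most important change is to raise both species at 20°C from hatching. In C. elegans, your shock produces large core granules in about nine of every ten one-day-old adults grown at 20°C, but in fewer than one of ten grown at 24°C. Your reference would be almost blank. The relative may behave similarly, leaving you with a misleading negative.

Other signs of a heat response will not expose the problem. Warm-reared C. elegans induce somatic hsp-16.2 normally and can form oocyte granules, and the loss likely reflects a change confined to the core.

1. Hatch both species at 20°C and keep them there. Start with fresh embryos, as cooling older warm-grown animals might not be enough.
2. Choose a marker that works at that temperature. CGH-1 staining suits C. elegans. Confirm that your antibody recognizes the corresponding protein in the relative.
3. Pick one-day-old adults, matching the species by developmental stage.
4. Put them on seeded plates, seal the plates, and immerse them in a 31°C water bath for three hours. Hold unheated controls of each species at 20°C.
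5. Dissect and fix without delay. In C. elegans, granules fall back to baseline within about four hours at 20°C.
6. On coded slides, assign each core to large, small or no granules, and keep a separate record for oocytes.
7. Inspect the reference first. Most heated C. elegans should have large core granules. If only their oocytes respond, verify the incubator temperature and the genotype, because tiar-1 loss looks the same.

If growing the relative at 20°C would be costly, first split siblings between 20°C and 24°C from hatching. Heat about 30 stage-matched adults per group and score them blind alongside unstressed animals. Warm rearing is reasonable for that species if both groups mostly form large granules. Without that result, run the species comparison with everything reared at 20°C.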